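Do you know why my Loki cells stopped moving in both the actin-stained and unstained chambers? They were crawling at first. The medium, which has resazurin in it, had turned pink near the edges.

Oxygen most likely got in. Resazurin turns pink as the medium oxidises, Loki are strict anaerobes, and colour at the edges points to a leaking seal or oxygen released from plastic. Since the unstained cells stopped too, the stain is unlikely to be responsible.

For the next attempt:

1. Leave chambers, tips and sealant in the anaerobic tent for at least 48 hours, because plastic stores oxygen. Use glass where possible, and avoid PDMS and gas-permeable polymer bottoms.
2. Use fully reduced medium with no trace of pink, made with fresh reductant at your usual concentration.
3. Fill the chambers inside the tent without bubbles, and seal every edge and port with VALAP before removing them.
4. Carry them in an anaerobic jar and image promptly, near the centre.

Test the seal first by leaving a medium-only chamber on the stage for a full session. If it turns pink, switch to sealed flat glass capillaries or a nitrogen-flushed stage enclosure. Cells can suffer before any colour appears, so stopping at the edges first still suggests a leak.

If the medium stays clear and they stop anyway, look at a field you haven't illuminated. Movement there means you should reduce the light and frame rate. If they have stopped everywhere, check that the stage is at their growth temperature. Start with fresh cells, as the exposed ones may not recover.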